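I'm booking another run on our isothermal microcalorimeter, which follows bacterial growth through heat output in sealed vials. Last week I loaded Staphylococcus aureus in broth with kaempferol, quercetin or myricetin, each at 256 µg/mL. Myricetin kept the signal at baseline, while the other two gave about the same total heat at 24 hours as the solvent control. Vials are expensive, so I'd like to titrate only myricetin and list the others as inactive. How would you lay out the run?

Your two apparent failures need titrating too. With some flavonols, S. aureus is inhibited over only one or two dilutions and grows again at two to four times the MIC. Measuring heat at 256 µg/mL cannot exclude activity at 32.

Give each compound vials at 8, 16, 32, 64, 128, 256 and 512 µg/mL, keeping solvent constant. To save money, run the series in microplates first, but keep every step.

Using total heat, compute each dose's percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)], with both blanks free of cells. Inspect every trace too, including last week's, because totals can conceal delayed growth.

Pursue any compound giving around 50% at any dose. Establish its broth MIC across 2–512 µg/mL, or lower if needed, and report higher doses that allow growth. Until then, last week's negatives remain "MIC not determined."

Laboratories get conflicting results with these compounds, and myricetin can kill without regrowth, so verify any reversal with repeated 24-hour curves in your strain.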